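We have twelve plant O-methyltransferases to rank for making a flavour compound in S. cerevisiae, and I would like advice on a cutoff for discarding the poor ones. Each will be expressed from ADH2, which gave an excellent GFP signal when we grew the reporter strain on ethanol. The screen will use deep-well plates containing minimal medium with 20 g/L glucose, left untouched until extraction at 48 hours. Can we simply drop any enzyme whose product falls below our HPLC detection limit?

Settle the promoter before setting a cutoff, or you may discard good enzymes that were barely expressed. Brightness on ethanol does not carry over to an exhausted glucose batch, where ADH2 output can be lower by a factor of about thirty.

For your extraction time, try SSA1, which builds across the diauxic shift to a maximum near 48 hours. HXT7 crests about a day earlier.

Compare both with ADH2 and TEF1 as GFP fusions sharing a locus and terminator, in your own plates with buffered medium. Follow glucose and ethanol, and sample early, every four hours near the shift, and through to extraction. Immediately measure mean fluorescence and scatter on 5,000 to 10,000 cells. Use N = FL / sqrt(FSC × SSC) and score 100 × (N / Nref − 1) against parallel GFP-free wells.

Take the two best promoters with low early and high late scores, and compare growth and titre using one enzyme known to work. This matters because SSA1 has only slender reporter evidence and can leak under stress. Then screen all twelve, dropping enzymes only when that positive control sits well above detection.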